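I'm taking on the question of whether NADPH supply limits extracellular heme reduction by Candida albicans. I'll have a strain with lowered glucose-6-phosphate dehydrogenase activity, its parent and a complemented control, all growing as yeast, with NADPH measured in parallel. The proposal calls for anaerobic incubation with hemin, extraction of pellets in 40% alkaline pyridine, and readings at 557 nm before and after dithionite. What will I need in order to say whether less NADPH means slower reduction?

Any conclusion about NADPH rests on the ferrous signal reflecting what happened during incubation. Extracting this organism in 40% pyridine makes that signal increase with time, so I would be comparing inflated values. I'm changing the extractant to 10% pyridine in 0.2 M NaOH, which gives a reasonably steady reading.

Everything stays anaerobic, with fresh, deoxygenated reagents and no ferricyanide. I'll give every pellet 600 µL for 90 seconds and spin out the cells. Only then will I bring pyridine to 20%, using 500 µL of extract, 125 µL of PBS and 375 µL of 40% reagent. From the sealed cuvettes, percent reduced is 100 times the blank- and baseline-corrected A557 before dithionite, divided by the value afterward.

A single endpoint won't do, since up to about a fifth can read as reduced at the start. I need slopes over several hours from independent cultures. If NADPH and the slope both fall in the deficient strain, and both recover with complementation, I'll take that as support for NADPH supply limiting reduction.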